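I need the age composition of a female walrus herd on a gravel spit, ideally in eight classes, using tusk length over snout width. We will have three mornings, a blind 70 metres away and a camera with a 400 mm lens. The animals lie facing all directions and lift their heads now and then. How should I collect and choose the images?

Start from the fact that you'll be measuring, in two dimensions, something free to swing in three. A length that tips out of the image plane shrinks by the cosine of the angle. Tipping either way shortens it, so the errors don't cancel, and a modest lean is hard to see without other views for comparison.

Your tusks tip with every nod. At 25 degrees, a true ratio of 0.70 reads as 0.63, which moves a female from the 6–9-year class into 4–5. The herd would come out too young.

Even a still that looks well posed often shortens the tusk, so collect many views of each animal. Select animals at random across the whole herd from a reference frame, with video running for about 40 seconds before and after it. Step through that footage even when the first view seems fine, and measure where the tusk is most nearly perpendicular to your line of sight. Expect this to change roughly a third of eight-class assignments. If you end up with only single stills, pool into 0–2, 3–5 and 6+ years, and state that the ages probably skew young.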